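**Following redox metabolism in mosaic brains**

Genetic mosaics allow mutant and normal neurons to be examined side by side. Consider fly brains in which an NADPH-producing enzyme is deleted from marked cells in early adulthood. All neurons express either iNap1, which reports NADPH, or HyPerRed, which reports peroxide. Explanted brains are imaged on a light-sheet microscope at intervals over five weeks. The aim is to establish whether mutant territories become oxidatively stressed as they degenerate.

Verify that each sensor works in both genotypes at every age, and support late time points with a damage marker that needs no sensor. Prolonged redox disruption can extinguish fluorescent sensors more than ageing alone, making stressed cells appear poor in peroxide. Normal neighbours cannot correct for a loss specific to mutant cells. Evidence for the effect is limited and qualitative, and its timing and cause are unsettled, so each preparation needs testing.

Begin with a pilot spanning several ages, from about five days after induction. Measure background in sensorless brains and, if a channel is free, include a redox-insensitive reference fluorophore. Ratios become meaningless near background. Oxidative stress should brighten HyPerRed and dim iNap1 excited at 405 nm, so joint dimming suggests failure.

Next, challenge permeabilized tissue at each age. For iNap1, apply 100 µM cumene hydroperoxide followed by 40 µM NADPH. For HyPerRed, apply 600 µM peroxide followed by 10 mM pyruvate. These are larval starting conditions and may need adjustment. Admit an age to the comparison only if both genotypes are visible and responsive. Record dark samples as unmeasurable, with counts by genotype, and never score darkness as stress.

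Because iNap1 binds NADPH tightly, with a Kd of about 2 µM, bright cells may conceal depletion. Taking R as the sensor-to-reference ratio and its extremes from the challenge, calculate (Rbaseline − Rmin)/(Rmax − Rmin). Values near one suggest saturation. Check pH separately.

For late ages, fix reserved brains and stain for 4-hydroxynonenal. Divide by N-cadherin staining within defined mutant and normal regions. This measures lipid damage rather than NADPH or peroxide concentration.

Finally, test whether food containing 0.36 mM ascorbate and 0.46 mM α-tocopherol lessens degeneration. Rescue would support an oxidative contribution even at ages when imaging is impossible.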